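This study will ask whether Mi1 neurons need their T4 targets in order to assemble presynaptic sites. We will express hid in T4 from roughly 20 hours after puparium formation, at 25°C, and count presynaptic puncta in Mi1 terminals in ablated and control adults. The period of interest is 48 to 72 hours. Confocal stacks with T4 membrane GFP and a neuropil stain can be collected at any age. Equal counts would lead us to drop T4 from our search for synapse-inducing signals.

The decision to drop T4 will depend first on how much of it remains between 48 and 72 hours. Drivers with this onset leave about half the dendritic signal at 72 hours, although adults show almost none. That figure is rough and rests on little data, so we will measure our own.

At both ends of the period and in adults, we will calculate mean GFP divided by mean neuropil stain in a matched region and depth. Each ablated value will be expressed as a fraction of same-stage controls. An independent LexA reporter will confirm apparent loss, since cells the driver has not reached carry no GFP.

If much remains, we will switch to a driver starting near puparium formation, which removes far more during this period, and measure again. We will adopt the line leaving the least signal with layers and input targeting intact.

Equal puncta counts will support independence only for stages when T4 was largely gone. If substantial signal persists throughout, we will report a partial ablation and keep T4 in the search.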